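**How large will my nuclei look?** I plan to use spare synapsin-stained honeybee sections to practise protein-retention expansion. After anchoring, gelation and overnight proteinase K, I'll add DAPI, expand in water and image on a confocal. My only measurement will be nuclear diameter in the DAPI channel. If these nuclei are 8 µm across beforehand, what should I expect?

**Best answer:** Ending antibody work before a destructive step often wastes signal, since tethered scraps can remain recognisable. In digested bee sections, another antibody round can brighten synapsin considerably, and that may be true of yours.

It could affect your answer only if you measured the antibody channel, though. Your outlines come from a DNA dye added after digestion, so dim synapsin won't change them.

Go ahead without restaining. Expect roughly 26 µm, corresponding to 3.3-fold expansion, with specimens plausibly ranging from 18 to 36 µm. Use six 15-minute water changes, then average ten nuclei of the same cell type per section.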